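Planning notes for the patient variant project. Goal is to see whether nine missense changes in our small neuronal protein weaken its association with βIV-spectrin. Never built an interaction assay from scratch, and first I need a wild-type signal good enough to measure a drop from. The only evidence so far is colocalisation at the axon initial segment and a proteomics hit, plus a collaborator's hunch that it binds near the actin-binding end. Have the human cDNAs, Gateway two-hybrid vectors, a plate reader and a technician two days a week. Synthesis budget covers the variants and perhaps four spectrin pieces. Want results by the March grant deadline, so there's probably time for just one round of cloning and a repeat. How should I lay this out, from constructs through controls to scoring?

I'll clone everything in one round, but test variants only once wild type works. I'll include a piece starting inside the second calponin homology domain (CH2), because its first helix can suppress binding in β-spectrins even with CH1 removed. Binding may be indirect, so I won't stake all four pieces on the hunch.

1. I'll cover βIV-spectrin with the actin-binding domain through repeat 2, repeats 2 to 9, repeats 9 to 15, and repeat 15 to the C-terminus. The shorter Σ6 isoform at the initial segment lacks the actin-binding end.
2. From the first piece I'll PCR two more, starting just after and just before that helix (align to mouse βII residues 185 and 169), to test whether βIV is masked too. All six, wild type and all nine variants go into both bait and prey vectors.
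3. The technician first tests the twelve wild-type pairings, with empty-vector partners and the kit's positive pair, spotting dilutions on -Leu/-Trp/-His with 0, 1, 2, 5, 10, 25 and 100 mM 3-AT at 30°C. A cut CH2 may be sticky, so I'll add an unrelated partner and a similarly trimmed paralogue.
4. I'll take the best specific pairing into a liquid β-galactosidase assay, aiming for tenfold over background within the linear range.
5. Each variant gets four independent transformants on each of two days, with wild type on every plate. I'll normalise to OD600, subtract background, report percentage of wild type with confidence intervals, and blot to distinguish instability from lost binding.

If wild type shows nothing by January, I'll switch to co-immunoprecipitation in HEK293T, which tolerates bridging partners, so I'll make tagged mammalian versions during the same Gateway round. Failing that, variant recruitment to the initial segment in neurons could provide preliminary data for March.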